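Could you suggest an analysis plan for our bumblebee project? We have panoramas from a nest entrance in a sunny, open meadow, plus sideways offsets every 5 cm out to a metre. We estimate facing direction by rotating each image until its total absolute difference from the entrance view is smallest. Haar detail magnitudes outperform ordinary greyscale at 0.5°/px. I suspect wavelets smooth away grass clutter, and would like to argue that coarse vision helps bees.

First, give greyscale a fair chance. Bright sky probably makes it align nearby grass silhouettes, whereas Haar details already discard uniform sky. Zero the sky in entrance and offset views, preserving everything else. Verify that the mask spares pale flowers and that sky-to-vegetation contrast drops.

Next, compare both greyscale versions with wavelets at 0.5, 1, 2 and 4°/px. Wavelets earn credit only where they beat sky-zeroed pixels, which may overtake them by 1°/px.

Finally, hold off on the smoothing argument. Expect any surviving benefit to come from fine detail in distant vegetation, which coarsening erases.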